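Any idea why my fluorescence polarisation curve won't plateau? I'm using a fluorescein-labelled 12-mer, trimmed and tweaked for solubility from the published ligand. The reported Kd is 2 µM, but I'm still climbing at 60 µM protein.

Most likely your edited peptide binds more weakly, because trimming or solubility changes removed contacts or helicity. Even so, a 2 µM interaction should be about 97% saturated at 60 µM. Check these in order:

1. Titrate your protein against the original labelled peptide in the published buffer. If that saturates, restore the trimmed residues or move the dye, adding solubilising residues only at the ends.
2. Add excess unlabelled original peptide. Any rise that survives is nonspecific binding, viscosity or scatter, so spin the protein, include 0.01% Tween-20, match glycerol across wells and subtract protein-only intensities.
3. If the original also binds weakly, suspect inactive protein and try a fresh, gel-filtered preparation.

Don't quote a Kd without a plateau. Use competition against the original tracer instead.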